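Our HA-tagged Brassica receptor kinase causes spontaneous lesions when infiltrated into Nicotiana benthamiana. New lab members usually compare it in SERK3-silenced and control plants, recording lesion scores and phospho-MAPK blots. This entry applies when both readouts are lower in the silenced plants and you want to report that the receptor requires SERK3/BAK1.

1. **Measure the receptor first.** Immunoprecipitate from equal total protein about 40 hours after infiltration with P19, before collapse. Losing a partner can deplete a receptor even when a kinase-dead mutation increases it. If its level drops, shortage could explain both readouts.
2. **Move to unsilenced plants.** Co-express it with a neutral control, wild-type BAK1, or untagged BAK1 D416N or C408Y (OD600 0.5 each, P19 at 1). These dominant negatives compete with the native co-receptor without removing it.
3. **Match receptor levels by adjusting the inoculum.** Otherwise the ambiguity returns.
4. **Stain immunoprecipitated receptor with Pro-Q Diamond, then Sypro Ruby.** Divide Pro-Q by Sypro to correct for receptor amount, setting the control to 100%. Kinase-dead receptor reveals background.
5. **Compare the variants with wild-type BAK1.** Fewer lesions and a lower ratio support a signalling role, though they do not prove direct phosphorylation.
6. **Repeat with Cf-4 and Avr4.** This tests the requirement beyond autoactivity.
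7. **Check transcripts and an unrelated membrane protein before claiming destabilisation.** Stunted plants may express constructs poorly.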